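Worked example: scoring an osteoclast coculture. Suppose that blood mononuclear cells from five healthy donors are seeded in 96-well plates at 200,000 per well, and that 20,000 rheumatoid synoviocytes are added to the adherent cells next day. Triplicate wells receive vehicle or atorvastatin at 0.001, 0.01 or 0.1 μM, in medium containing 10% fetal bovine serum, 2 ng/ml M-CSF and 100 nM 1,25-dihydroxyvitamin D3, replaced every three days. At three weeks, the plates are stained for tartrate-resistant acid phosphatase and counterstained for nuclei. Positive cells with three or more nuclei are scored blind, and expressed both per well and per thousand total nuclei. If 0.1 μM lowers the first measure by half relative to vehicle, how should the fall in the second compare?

The second measure should also fall by about half. Both measures have the same numerator, so they diverge only if atorvastatin changes the total number of nuclei. Fusion itself conserves nuclei, and precursors that fail to fuse are still counted as single cells.

Could three weeks of statin instead kill the precursors or the synoviocytes supporting them? If general cell loss explained the whole effect, total nuclei would fall along with osteoclasts, leaving the ratio little changed. However, killing these cells with atorvastatin generally takes micromolar concentrations, roughly ten to a hundred times the highest dose here. The cultures also have serum lipids and survival factors, including added M-CSF, and replacing the medium renews the same low concentration without progressively raising it. Cell loss sufficient to halve the count is therefore unlikely.

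For illustration, a fall from 200 to 100 osteoclasts in wells that each hold about 40,000 nuclei is a fall from 5 to 2.5 per thousand. Such agreement indicates reduced osteoclast formation within a cell population of essentially unchanged size.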